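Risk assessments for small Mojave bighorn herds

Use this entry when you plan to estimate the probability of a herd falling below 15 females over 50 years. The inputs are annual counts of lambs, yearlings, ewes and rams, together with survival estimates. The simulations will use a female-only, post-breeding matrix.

1. Compare yearlings with expected survivors from last year's lambs, allowing for coverage. Surveys often record hardly any, probably mistaking both sexes for ewes and diluting lambs per ewe.
2. For persistent deficits, use R = lambs / (ewes + all yearlings), which that confusion cannot alter.
3. Give adult females 0.5R and yearling females 0.5 × 2R, representing both sexes. This preserves lamb numbers when yearling sexes enter equally and model and survey share the same yearling proportion.
4. Check against later abundance, since improved prediction is unconfirmed. Report pooled-model risk wherever deficits persist.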